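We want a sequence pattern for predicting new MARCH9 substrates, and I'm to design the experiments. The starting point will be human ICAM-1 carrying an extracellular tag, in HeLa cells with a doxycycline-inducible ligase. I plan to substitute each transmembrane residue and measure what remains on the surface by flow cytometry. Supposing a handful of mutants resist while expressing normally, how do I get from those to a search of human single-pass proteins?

Most people would write down the native residues at the resistant positions, preserve their spacing and start searching. That assumes each protective change removes something essential. Yet single substitutions can block downregulation even when a uniform helix supports it fully. I don't know if MARCH9 is such a case, and a pattern made of dispensable residues could exclude the very proteins I want.

The deciding construct is therefore ICAM-1 with its whole transmembrane segment converted to polyvaline, at the original length and with the original flanks. I'll order it with the scan.

I'll also widen the scan to five residues outside the membrane and three inside, in case recognition depends on something there. For a resistant control, I'll delete the cytoplasmic tail that accepts ubiquitin and leave the membrane anchor.

Once I have hits, I'll run one alongside wild type, polyvaline and the tailless control. Each gets two days with or without 500 ng/ml doxycycline, followed by surface staining. Susceptibility is 1 − (log P − log B)/(log M − log B), taking geometric mean fluorescence from induced cells for P, uninduced cells for M and untransduced cells for B.

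I'll look at baseline expression first, because a poorly expressed replacement means changing scaffold without drawing a conclusion. Hits at native valines need separate treatment, as polyvaline leaves them in place. For those, I'd try polyleucine first and see whether it reaches the surface.

If polyvaline is displayed well but resists, I'll make sure another ligase can downregulate it, then add candidates back singly and together. I won't discard a weak rescue, since an important residue alone may return only around a sixth of the normal effect. Residues that rescue become my candidate search pattern.

If polyvaline remains susceptible, I'll leave the changed residues out of any required motif and turn to whatever hits lie in the flanks or at native valines.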